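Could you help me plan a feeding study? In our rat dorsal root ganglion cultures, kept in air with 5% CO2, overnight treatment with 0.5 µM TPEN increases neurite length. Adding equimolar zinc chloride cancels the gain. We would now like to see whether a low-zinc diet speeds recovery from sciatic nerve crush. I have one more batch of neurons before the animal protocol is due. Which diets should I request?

A protocol written from these results could commit your animals to restriction of the wrong metal. Your zinc control would have worked just as well if the neurites were responding to copper loss.

With oxygen present, TPEN can take even tightly held Cu(I), because the bound metal is oxidized and trapped as Cu(II). That has been shown in buffer, and you should assume it can happen in your incubator. Added zinc occupies TPEN, dissociates slowly and shuts down this capture. Even at equilibrium, the apparent Cu(I) affinity near neutral pH is:

log K′ ≈ 16.8 − log[1 + 10^(7.19 − pH) + 10^(15.6 − pZn)]

Here pZn is −log of free molar zinc. At pH 7, just 1 nM weakens binding about a millionfold.

Use the remaining neurons as follows.

1. Set aside a few wells for an overnight viability titration of TPEN, the permeant Cu(I)-selective chelator PSP-2, and its copper complex. Keep the TPEN starting dose below 1 µM, and do not borrow doses from short fibroblast treatments.
2. Give most of the batch to four parallel groups: vehicle, TPEN, PSP-2, and PSP-2 preloaded with equimolar Cu(I). This comparison matters most. Impermeant bathocuproine disulfonate cannot replace PSP-2.
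3. Add further doses or zinc-loaded TPEN only if wells remain. The latter just tests the need for unoccupied chelator.
4. If material allows, measure copper, zinc, iron and manganese by ICP-MS.

If PSP-2 lengthens neurites and copper loading cancels this, build copper into your proposal and drop the claim that TPEN has identified zinc, although zinc may still contribute. If PSP-2 demonstrably lowers copper but only TPEN helps, zinc is a better candidate, with iron and manganese still possible. Confirm it by zinc imaging or transporter manipulation before ordering the diet. If loaded chelators also promote growth, suspect an action unrelated to metal removal and postpone the feeding study.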